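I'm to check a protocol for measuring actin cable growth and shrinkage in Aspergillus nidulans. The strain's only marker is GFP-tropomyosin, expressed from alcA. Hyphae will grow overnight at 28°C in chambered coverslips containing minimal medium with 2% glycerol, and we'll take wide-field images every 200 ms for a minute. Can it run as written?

The label sits on the very filaments I'm timing, and I'll be calling their rates natural. That goes wrong when there is enough label to change its target's behaviour. With Lifeact, this promoter and medium would do just that, slowing elongation about sixfold, and I'd need 2% threonine plus 0.01% glucose to bring expression down.

But this strain makes tropomyosin, and for that marker glycerol matches native expression. These are the reference conditions against which Lifeact is judged. Borrowing the Lifeact medium would only leave me without clear cables.

I'll approve the protocol with its 2% glycerol. For cables that stay in focus, I'll divide length change by time, keeping growth and shrinkage separate, and expect roughly 0.4–0.6 µm/s.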